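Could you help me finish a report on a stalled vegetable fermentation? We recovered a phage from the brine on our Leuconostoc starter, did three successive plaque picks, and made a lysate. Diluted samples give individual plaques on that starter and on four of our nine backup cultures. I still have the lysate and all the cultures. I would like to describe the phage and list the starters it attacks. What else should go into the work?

Plaques on different cultures need not come from the same phage. Two unrelated phages can survive three picks together, each adding its own hosts to your list, so at present the five susceptible cultures describe your lysate.

Start by sequencing that tube. Assemble de novo, account for every well-covered contig, and inspect the reads for false joins and mixed bases. Also obtain electron micrographs, measure heads and complete tails on many intact particles, and look for distinct groups.

If you find two of each, compare their tape measure genes. The ratio of gene lengths should roughly equal the ratio of tail lengths. Treat the pairing as tentative, and skip it unless the tail difference is clearly larger than the scatter.

Then use genome-specific PCR on plaques from all five cultures, including uninfected lawns as controls, and confirm the cultures' identities. If there are two phages, try separating them on different starters before verifying and retesting them.

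Agreement on one phage throughout supports your description, although scarce contaminants remain possible. If you report sooner, say that purity was not independently checked.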